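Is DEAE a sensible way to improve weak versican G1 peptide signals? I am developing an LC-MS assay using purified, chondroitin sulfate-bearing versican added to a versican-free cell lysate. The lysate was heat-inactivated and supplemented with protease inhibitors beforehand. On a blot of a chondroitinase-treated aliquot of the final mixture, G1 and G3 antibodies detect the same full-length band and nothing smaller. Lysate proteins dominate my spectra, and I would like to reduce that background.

Most people would collect the high-salt DEAE peak and digest it, and that is the right choice for your mixture.

The approach disappoints when proteases have separated much of the G1 from the glycosaminoglycan-bearing region, as happens to versican and aggrecan in aneurysmal aorta. There the freed G1 elutes early, and a roughly threefold proteoglycan enrichment cannot cover the loss. G1 signal drops below that of the extract while G3 tends to go up, sometimes leaving the protein total looking unchanged.

Your blot places G1 on full-length molecules, and those molecules carry chains. It should therefore travel into the high-salt peak with the rest of the versican while much of the lysate protein is removed.

Dialyse into buffer containing 150 mM NaCl at pH 7.5, load the column and run the gradient. Locate the late peak, usually around 650–900 mM, using absorbance at 280 nm and dimethylmethylene blue. Pool and desalt it, then deglycosylate and digest with trypsin. Keep your existing G1 peptides, and determine recovery against the input as you would for any new assay.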